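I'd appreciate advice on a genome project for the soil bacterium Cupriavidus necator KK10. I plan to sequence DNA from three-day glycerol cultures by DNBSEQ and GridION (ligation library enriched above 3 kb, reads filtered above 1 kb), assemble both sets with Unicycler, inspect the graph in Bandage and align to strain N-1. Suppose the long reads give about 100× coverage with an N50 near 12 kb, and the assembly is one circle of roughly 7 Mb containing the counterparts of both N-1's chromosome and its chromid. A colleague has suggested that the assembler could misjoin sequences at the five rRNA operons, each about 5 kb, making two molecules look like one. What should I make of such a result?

Hybrid assembly was developed for clonal bacterial isolates. It relies on long reads that cross each repeat into unique sequence, and on one arrangement dominating the culture. Both assumptions matter here, because rRNA operons shared by a chromosome and a chromid could either confuse an assembler or support real recombination.

A misjoin is plausible when reads cannot span the repeat. Crossing a 5 kb operon with 1 kb anchored on each side takes a 7 kb read. With 100× coverage and a 12 kb N50, roughly 30 to 50 reads should span each copy. Fusing two circles wrongly would require two false junctions, each contradicted by dozens of reads. Ligation chimeras are too rare and scattered to supply that support. The repeats would have to be several times longer, or coverage far lower, for the colleague's concern to be likely. Storage polymer in three-day glycerol cultures might hamper extraction, but the stated yield and read lengths show that the DNA was adequate.

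Uniformity is less assured. Recombination between operons is reversible, so some cells could carry separate replicons while the assembly reports only the dominant form. A minority of this kind would qualify the finding without making the fusion false.

The likeliest reading is therefore that the chromosome and chromid really are fused in most of the sequenced KK10 cells, quite possibly through recombination between rRNA operons. The N-1 alignment will locate the two junctions. Mapping the long reads to both fused and separate arrangements, and counting only those anchored in unique sequence on both sides, should confirm the junctions and reveal any unfused fraction. Pulsed-field electrophoresis would provide independent physical confirmation.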